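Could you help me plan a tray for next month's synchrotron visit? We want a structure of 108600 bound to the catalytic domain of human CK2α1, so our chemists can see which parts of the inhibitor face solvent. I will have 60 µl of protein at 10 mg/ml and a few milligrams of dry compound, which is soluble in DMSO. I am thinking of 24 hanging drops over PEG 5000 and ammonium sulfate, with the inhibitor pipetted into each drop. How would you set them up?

Make your 10 mM inhibitor stock in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and leave out the DMSO. That choice decides whether you will have anything to mount. Although DMSO dissolves 108600, delivering it that way to CK2α1 in PEG/ammonium sulfate yields heavy precipitate instead of crystals. The compound may be coming out of solution on dilution, but that explanation is unproven. Delivered in the mixture, it gives well-diffracting co-crystals.

Once the stock is ready, proceed as follows.

1. Fill the wells with 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5.
2. Combine 1 µl of protein and 1 µl of well solution on each cover slide. The tray will use 24 µl of your protein.
3. Pipette in 0.2 µl of stock, for about 0.9 mM inhibitor.
4. Seal the wells, keep them at 20 °C and watch for thin plates.

Take those plates to the synchrotron, verify the ATP-site ligand with an omit map, and give your chemists the refined model.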